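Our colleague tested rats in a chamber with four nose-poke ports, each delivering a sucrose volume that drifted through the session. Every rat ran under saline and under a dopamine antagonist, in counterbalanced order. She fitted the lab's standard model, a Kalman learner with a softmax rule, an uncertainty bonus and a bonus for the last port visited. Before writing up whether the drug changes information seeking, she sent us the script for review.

The main change we recommend is to give the model a longer memory for choices. A rat may return to ports it used several trials ago, whatever they paid. Those ports also have low uncertainty, so a model that remembers only the last poke reads the habit as uncertainty avoidance. If the antagonist weakens both the habit and directed exploration, the two changes can cancel in the exploration estimate. The refit has five steps.

1. Keep the Kalman filter for each port's expected reward, μ.
2. Start a choice trace H at zero each session. After every poke, update all ports by H_i ← H_i + α(c_i − H_i), where c_i is 1 for the chosen port and 0 otherwise. Estimate α between 0 and 1. Her current model fixes it at 1.
3. Let U_i count the distinct other ports visited since port i was last chosen, giving unvisited ports 3.
4. Using values from before each poke, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], with inverse temperature β, exploration weight φ and perseveration weight ρ.
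5. Estimate hierarchical drug shifts on β, φ, ρ and logit α. The group shift in φ answers her question, but both ρ and α must be free to move, since a drug could alter a habit's strength or its duration.

Within each condition, she should cross-validate all four pairings of trace or last-poke bonus with count or Kalman uncertainty. The count can fit as well or better, though its advantage is tentative. She should report the drug effect under each, noting that φ's units differ between bonuses.

Finally, she should regress choices on several lags of choices and rewards, check parameter recovery, and confirm that simulated shifts in only ρ or α do not come back as shifts in φ. Evidence on how much the trace changes drug estimates is thin, so her conclusion may or may not move.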